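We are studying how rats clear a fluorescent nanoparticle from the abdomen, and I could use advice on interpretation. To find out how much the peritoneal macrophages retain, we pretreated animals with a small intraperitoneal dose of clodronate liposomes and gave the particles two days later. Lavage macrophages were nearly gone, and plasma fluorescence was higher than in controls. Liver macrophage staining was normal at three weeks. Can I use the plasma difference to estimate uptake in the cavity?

Subtracting the control curve assumes that only cavity macrophages were lost, but liposomes also reach Kupffer cells, which clear circulating particles. In mice, even low doses remove most within a day, and replacements later normalise staining.

The extent in rats needs checking. Count liver, omental and lavage macrophages against controls at 24 hours, at particle dosing and at three weeks. Using rat-validated reagents, count Kupffer cells independently of TIM4, then measure the TIM4-positive proportion. A reduced proportion despite normal totals suggests replacement. Unless returning purified cavity macrophages reverses the plasma rise, attribute it to depletion across organs.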